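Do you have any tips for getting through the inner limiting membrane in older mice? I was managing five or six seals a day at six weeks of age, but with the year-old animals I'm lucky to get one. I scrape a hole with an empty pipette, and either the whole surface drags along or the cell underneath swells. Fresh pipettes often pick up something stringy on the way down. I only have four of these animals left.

My best bet is leftover vitreous, which would explain the strings and dragging, on top of a membrane that toughens with age. I'd digest it briefly so you can scrape less.

- Peel off the vitreous with fine forceps, then try collagenase (about 240 U/mL) plus hyaluronidase (about 1,000 U/mL) in carbogenated Ames for 5 to 10 minutes at room temperature. Rinse well.
- Mount the retina flat under a harp so it cannot follow the pipette.
- Catch the membrane 30 to 50 µm from your target, lift slightly, and tear sideways until the soma is exposed. The swelling is probably injury from scraping directly above it.
- Enter through the opening with a fresh pipette, applying positive pressure before it touches the bath and easing off near the cell. Skip swollen cells.

Cut each retina into three or four pieces, keep them oxygenated in the dark, and treat one at a time, starting at five minutes. If strings persist, add a few minutes. If the tissue turns soft or cells are leaky, cut back. Practise on a young mouse first, checking that light responses survive, and treat both ages alike if you're comparing them.

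If seals remain scarce, loose-patch recordings will still get you spike data from the remaining pieces.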